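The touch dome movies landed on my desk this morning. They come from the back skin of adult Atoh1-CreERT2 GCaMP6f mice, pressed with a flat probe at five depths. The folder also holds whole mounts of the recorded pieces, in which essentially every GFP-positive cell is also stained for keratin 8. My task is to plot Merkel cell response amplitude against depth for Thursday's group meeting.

Can I credit these signals to Merkel cells? That becomes doubtful when a driver also labels other pressure-sensitive epithelial cells, as Atoh1-CreERT2 can in adult palate and gingiva. But this is skin, and the label in these very pieces is confined to keratin 8-positive cells. The usual reading holds, and I have no reason to change drivers. I will register the movies, outline single cells, subtract background, and calculate (F − F0)/F0 using the prestimulus baseline as F0. Then I will plot each mouse's average peak against depth.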